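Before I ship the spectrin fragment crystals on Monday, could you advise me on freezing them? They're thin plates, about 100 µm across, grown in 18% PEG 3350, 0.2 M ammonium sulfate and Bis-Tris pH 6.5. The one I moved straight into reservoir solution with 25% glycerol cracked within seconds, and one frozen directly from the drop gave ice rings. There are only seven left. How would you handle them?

I'd introduce the cryoprotectant gradually, as the cracking was probably osmotic shock. Make up 20% PEG 3350 with your usual salt and buffer, containing 5, 10, 15 and 20% glycerol. Prepare these at final concentrations, because adding glycerol to reservoir dilutes the precipitant. Freeze a loop of the last solution first to check that it vitrifies, ideally with X-rays.

Try one crystal in 2 µL of reservoir solution, resealing the others. Add an equal volume of the 5% solution, remove the excess, and work upwards at 30 to 60 seconds per step, repeating the last. Exchanging the liquid spares the plate repeated handling. Lift it edge first in a matching loop, or use a mesh for support, and plunge immediately into liquid nitrogen.

If it cracks, try the same steps with ethylene glycol, or raise PEG 3350 to 25% and add 10 to 15% PEG 400. If neither suits, draw a crystal through Paratone or a lighter perfluoropolyether oil, removing as much mother liquor as possible. The lighter oil is kinder to plates.

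Freeze three or four by whichever method looks best, use a second method for the remainder, and record which pin is which. Send the icy one too if you kept it, since the data may still be usable.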